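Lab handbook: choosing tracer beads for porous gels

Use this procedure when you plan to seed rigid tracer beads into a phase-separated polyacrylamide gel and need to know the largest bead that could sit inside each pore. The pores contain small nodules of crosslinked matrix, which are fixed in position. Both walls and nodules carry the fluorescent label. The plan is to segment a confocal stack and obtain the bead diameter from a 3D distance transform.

Matrix inclusions make a distance transform read too small when the goal is wall-to-wall pore width. Here the goal is clearance for a bead, and a fixed nodule obstructs it just as a wall does.

1. Segment walls and nodules as solid, because the bead can overlap neither.
2. Run the transform on that mask as it stands. Filling the nodules would create room that does not exist.
3. Double the maximum distance in each pore, because that distance is the largest radius that fits.
4. Choose beads smaller than this diameter.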